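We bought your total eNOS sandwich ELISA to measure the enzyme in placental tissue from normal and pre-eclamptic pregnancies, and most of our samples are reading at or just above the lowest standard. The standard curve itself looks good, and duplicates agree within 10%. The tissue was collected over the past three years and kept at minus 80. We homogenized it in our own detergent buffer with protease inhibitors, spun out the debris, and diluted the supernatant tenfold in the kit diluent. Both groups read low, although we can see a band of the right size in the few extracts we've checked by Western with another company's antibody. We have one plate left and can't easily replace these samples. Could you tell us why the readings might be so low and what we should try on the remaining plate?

Our best guess is that the tenfold dilution puts your extracts below the useful range, possibly compounded by detergent interference or incomplete extraction of this membrane-associated enzyme. Your curve suggests the kit is working, and a Western band can be visible at concentrations this assay cannot quantify. Storage is less likely unless samples have thawed repeatedly.

Please don't commit the whole plate yet. If it has removable strips, use three or four and reseal the rest with desiccant. Alongside a short standard curve, test one Western-positive extract from each group at twofold, fivefold and tenfold dilutions. Spike a mid-range amount of standard into extract and into your buffer alone at matching dilutions, and include endothelial cell lysate if available.

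If recovery is 80 to 120% and dilution-corrected values agree, run the samples at the lowest dilution that passes. Poor recovery in buffer alone indicates interference, particularly from SDS, deoxycholate or reducing agents, and calls for buffer exchange or re-extraction. If recovery is good but samples stay low, blot the pellet and re-extract spare tissue in less volume, using about 1% Triton X-100 if the manual permits.

For the final run, match the buffer in standards and samples, and normalize to total protein. Send us your buffer recipe, lot number and raw absorbances beforehand so we can check compatibility. Quantitative Westerns remain a reasonable fallback.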